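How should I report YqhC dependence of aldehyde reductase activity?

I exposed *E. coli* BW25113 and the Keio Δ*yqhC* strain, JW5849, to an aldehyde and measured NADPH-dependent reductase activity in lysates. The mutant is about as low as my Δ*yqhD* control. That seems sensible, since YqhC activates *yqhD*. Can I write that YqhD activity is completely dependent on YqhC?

No, because JW5849 also lacks the beginning of *yqhD*. It would have low activity even if YqhC played no part. You can see this by locating the construction primers' homology arms in the BW25113 genome and comparing the interval between them with current annotation on both strands. Describe your result as a combined disruption. Flipping out the cassette will not bring the missing DNA back.

To measure dependence, make a smaller deletion inside *yqhC* that preserves *yqhD* and the intergenic region, then sequence both junctions. Assay it with BW25113, Δ*yqhD* and an unrelated knockout carrying the same cassette.

Calculate (parent − new Δ*yqhC*) / (parent − Δ*yqhD*). If losing YqhC changes other reductases, measure that background separately in a double mutant. A plasmid carrying only *yqhC* should rescue the new strain but cannot restore YqhD in JW5849.

Your conclusion may still prove qualitatively right. The size of the bias in activity is unmeasured, and the formula and rescue test rest on general genetic reasoning, so run the old and new strains together.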